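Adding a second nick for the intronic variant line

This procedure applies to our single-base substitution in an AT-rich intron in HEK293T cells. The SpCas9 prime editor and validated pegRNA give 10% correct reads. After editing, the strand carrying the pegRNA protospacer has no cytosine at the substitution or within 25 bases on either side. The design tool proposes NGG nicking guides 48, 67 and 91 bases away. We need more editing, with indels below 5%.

1. Order the three proposed guides. An NGG-only list is premature when it overlooks an NAG target overlapping the edit, which could nick mostly after editing and cause fewer indels. Here, no such target exists. Both PAMs need a guanine on the opposite strand, and the cytosine-free stretch leaves none within reach of the substitution. Ordinary PE3 guides at 40–100 bases are the right candidates.

2. Transfect each in replicate, including untreated and pegRNA-only wells. These controls establish the background and show what the added nick contributes.

3. Count correct, indel-free reads and indel reads separately. All three guides can nick unedited DNA, so any gain may come with damage.

4. Calculate editing as (treated − baseline)/(1 − baseline), using the correct-read fractions from treated and untreated wells. This discounts reads that already scored as correct.

5. Keep guides that improve on the pegRNA alone with indels below 5%, and adopt the one with the highest editing-to-indel ratio. If none passes, use the pegRNA alone, because none of these nicks offers an acceptable gain.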